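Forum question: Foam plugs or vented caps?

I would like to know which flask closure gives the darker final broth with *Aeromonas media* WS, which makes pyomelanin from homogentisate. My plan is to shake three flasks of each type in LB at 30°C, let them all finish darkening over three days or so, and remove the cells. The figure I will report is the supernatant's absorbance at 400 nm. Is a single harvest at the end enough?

Best answer: Yes, it is enough for your question.

A late harvest causes trouble when someone is trying to detect free homogentisate, for instance to establish what kind of melanin a strain makes. In WS shaken in LB at 30°C, that precursor reaches its maximum at about one day and has become undetectable by the second, so a negative from a dark flask can wrongly rule out pyomelanin.

You are reporting absorbance at 400 nm, which measures the accumulated colour. That keeps building until about day three, and reading it does not require any free precursor to remain. An early sample would compare unfinished cultures and answer a different question.

Once the flasks have finished darkening, spin out the cells and read the supernatants against uninoculated LB. If they are too dark for the spectrophotometer's linear range, dilute them and the blank equally, then multiply by the dilution factor. Compare the two means in light of the spread among replicates. Go ahead with your single final harvest.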